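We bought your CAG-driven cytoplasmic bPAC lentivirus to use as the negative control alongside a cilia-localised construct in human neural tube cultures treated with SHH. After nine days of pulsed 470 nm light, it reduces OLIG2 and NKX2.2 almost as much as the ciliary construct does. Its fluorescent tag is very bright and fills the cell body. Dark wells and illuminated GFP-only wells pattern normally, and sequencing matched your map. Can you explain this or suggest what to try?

Most likely the cytoplasmic bPAC is itself inhibiting Hedgehog. With strong expression, which your bright tag suggests, and days of light, it can dorsalise much like ciliary bPAC, so it isn't a negative control at this dose. Its cAMP may reach the cilium and activate PKA there, though that mechanism is unproven. Your controls argue against dark activity or light toxicity alone, so keep them as your negatives.

1. Titrate light first, trying roughly threefold and tenfold less exposure on both constructs. Measure GLI1 by qPCR after 24 hours with SHH, and look for a dose where only ciliary bPAC suppresses it. Confirm over all nine days, comparing each construct's change from dark to light.
2. If they don't separate, sort dim cells, transduce at an MOI below 0.3, or use a weaker promoter such as UbC.
3. Match the constructs by light-induced total cAMP, using an ELISA, and check both compartments with targeted sensors.

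If GLI1 stays high while OLIG2 and NKX2.2 fall, check for progenitor loss or early differentiation with SOX2, cleaved caspase-3 and TUJ1.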